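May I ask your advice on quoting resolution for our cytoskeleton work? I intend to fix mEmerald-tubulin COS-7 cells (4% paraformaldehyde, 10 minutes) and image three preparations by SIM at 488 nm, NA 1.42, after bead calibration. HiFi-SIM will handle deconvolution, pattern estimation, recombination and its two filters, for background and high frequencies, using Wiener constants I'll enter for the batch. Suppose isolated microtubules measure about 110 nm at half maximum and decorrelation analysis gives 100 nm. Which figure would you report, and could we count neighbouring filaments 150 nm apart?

With green emission at NA 1.42, the widefield limit is about 180 nm, so linear SIM should reach roughly 90 to 110 nm. Both your figures fit. They measure different things, though: decorrelation estimates the highest spatial frequency carrying signal, while the half-maximum width describes a filament's image, broadened only slightly by the 25 nm microtubule and its tag.

Could your Wiener constants be deciding the result? They trade sharpness against noise, and extreme values could blur pairs together or cause ringing. But HiFi-SIM's two filters shape the spectrum towards a smooth transfer function that suppresses sidelobes, so ordinary settings mainly alter contrast and shift widths a little. To change a count, they would have to erase a substantial dip or create a false filament, and single 110 nm profiles on isolated microtubules suggest neither. Values near the defaults, held constant across the batch, are fine.

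As for the pairs, two roughly Gaussian profiles 110 nm wide and 150 nm apart each contribute about 28% of their peak at the midpoint. For similarly bright filaments, that leaves a dip of roughly 45%, which is easy to see.

I would report about 100 nm lateral resolution by decorrelation, with the 110 nm microtubule width as supporting evidence, giving the spread across your three preparations. And yes, you can count neighbouring filaments 150 nm apart in the focal plane.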